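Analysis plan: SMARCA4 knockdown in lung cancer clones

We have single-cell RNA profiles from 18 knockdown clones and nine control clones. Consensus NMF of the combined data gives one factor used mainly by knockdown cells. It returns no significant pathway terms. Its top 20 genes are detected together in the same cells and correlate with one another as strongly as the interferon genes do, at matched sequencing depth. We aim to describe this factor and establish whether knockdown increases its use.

An unannotated factor needs special care when its genes are also weakly coexpressed. After a chromatin regulator is perturbed, cells may each derepress different genes, and NMF can pool these dissimilar cells under one factor. That would call for testing cell-cell similarity and clone dispersion against factors from shuffled data.

Here, however, the top genes rise together in the same cells, as tightly as a known coherent program, and depth does not explain it. The cells share an expression program that the databases may simply not cover. We will analyze it in the ordinary way.

1. We will confirm that the factor persists across random starts and neighboring ranks, then normalize usages to sum to one per cell.

2. We will plot usage against mitochondrial fraction, doublet score and batch, since technical effects can also be coherent.

3. We will summarize each clone by its median usage and compare the 18 knockdown values with the nine control values using a two-sided Wilcoxon rank-sum test. Clones are the replicates, because cells within a clone are not independent.

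4. We will report the difference between arms with a confidence interval obtained by resampling clones. Every clone will be plotted, so that a response confined to a few is visible.

5. We will sum raw counts within clones and run pseudobulk differential expression, including batch where needed and controlling the false discovery rate at 5%. This will give the size of the change in each leading gene.

6. We will read up on those genes and choose two or three for joint RNA staining in fresh cultures.

If the quality checks pass, we will report a coexpressed program named after its leading genes, with its function left open. We will call it knockdown-associated if the clone comparison supports that.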